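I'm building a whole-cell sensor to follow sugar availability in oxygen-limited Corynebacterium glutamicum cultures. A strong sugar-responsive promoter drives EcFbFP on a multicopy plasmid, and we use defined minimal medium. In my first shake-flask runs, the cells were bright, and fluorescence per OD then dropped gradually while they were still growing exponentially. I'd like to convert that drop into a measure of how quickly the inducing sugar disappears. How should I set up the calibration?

Establish that the drop comes from the promoter before calibrating it. In E. coli, high EcFbFP expression in minimal medium can produce this pattern even when promoter activity is unchanged. Degradation explains part of it, and synthesis may also outpace the flavin supply. The evidence is narrow and may not carry over to your organism, but if it does, your sensor would report sugar consumption that never occurred.

1. Make iLOV and GFP versions with your present promoter, plasmid and strain. iLOV is the better starting candidate, and GFP is your reference. Adding a degradation tag to EcFbFP is not a remedy.

2. Run all three aerobically in your working medium at several inducer concentrations. Include one that stays saturating throughout, so that depletion cannot explain a fall. This comparison matters most.

3. Measure the flavin proteins with excitation at 450 nm and emission at 495 nm. Obtain c by subtracting the fluorescence/OD of nonexpressing cells. Expect iLOV to be roughly an eighth as bright as EGFP.

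4. Find each culture's straight stretch of ln(OD) against time and fit the growth rate μ. Slower growth reveals burden, although normal growth does not clear a reporter.

5. Fit the slope s of ln(c) over that stretch and compute net production, c(μ + s). A slope around zero means steady state, one around −μ means no net production, and anything steeper requires loss beyond dilution.

6. Believe a trend only when GFP shows it too. If they differ, blot equal amounts of biomass from three times in exponential growth. Less protein points to degradation or reduced synthesis. Unchanged protein with less light points to incomplete flavin loading.

7. Calibrate against directly assayed sugar using a flavin reporter that matched GFP. Finally, compare it with its mRNA under oxygen limitation, where GFP cannot serve as a reference and fluorescence alone does not prove accuracy.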